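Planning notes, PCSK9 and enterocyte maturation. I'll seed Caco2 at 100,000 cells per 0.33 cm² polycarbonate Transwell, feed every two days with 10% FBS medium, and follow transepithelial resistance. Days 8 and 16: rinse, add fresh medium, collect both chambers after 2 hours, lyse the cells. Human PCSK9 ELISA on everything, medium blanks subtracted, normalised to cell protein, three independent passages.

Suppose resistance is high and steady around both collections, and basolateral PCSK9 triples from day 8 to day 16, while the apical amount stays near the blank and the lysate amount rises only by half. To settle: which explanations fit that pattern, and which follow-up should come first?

I first wonder whether older cultures simply leak more PCSK9 from dying cells. But dead cells shed mainly apically, where I see almost nothing, and resistance stays high. Leakage would need substantial, exclusively basolateral release within two hours of rinsing, so I can set it aside.

What else differs between the days? Cell mass does, but protein normalisation covers that, and both collections fall at the same point in the feeding cycle. Serum background subtracts out. Lysate and medium may read differently against the ELISA standards, but that factor should cancel in each compartment's fold change. Removal of secreted PCSK9 needn't cancel, because basolateral LDL receptor levels may change with maturation. To explain a tripling alone, though, day 8 cells would have to recapture at least two thirds of their output, which seems unlikely in two hours with so much medium.

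I read this as increased, basolaterally polarised secretion with maturation. Release per unit of cellular PCSK9 has doubled, which fits greater synthesis with prompt export, more efficient export, or both. I'd measure PCSK9 mRNA on both days first. A roughly threefold rise would favour increased expression, while little change would send me to pulse-chase labelling to separate translation, export and degradation.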